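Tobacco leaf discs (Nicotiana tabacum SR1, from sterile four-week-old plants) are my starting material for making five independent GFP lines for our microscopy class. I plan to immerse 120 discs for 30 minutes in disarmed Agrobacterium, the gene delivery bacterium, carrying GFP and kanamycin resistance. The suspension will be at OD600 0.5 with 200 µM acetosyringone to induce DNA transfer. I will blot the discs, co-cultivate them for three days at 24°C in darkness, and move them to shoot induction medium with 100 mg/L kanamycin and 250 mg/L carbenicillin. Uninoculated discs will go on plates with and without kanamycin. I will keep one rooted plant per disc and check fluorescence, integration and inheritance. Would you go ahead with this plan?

Five lines from 120 discs requires only about four percent of the discs to yield a useful plant. SR1 tobacco transforms and regenerates readily, so that is a modest demand. Even if just one disc in five gave a rooted transformant and half of those fluoresced well, there would be twelve lines, leaving room for contamination and silencing.

I wonder first whether the inoculation could injure the tissue or let bacteria overrun it. Thirty minutes at OD600 0.5, with 200 µM acetosyringone and three days at 24°C, is within the ordinary range for tobacco. Blotting removes the liquid film in which excess bacteria would multiply, and carbenicillin at 250 mg/L is a normal dose for suppressing susceptible strains afterward. It acts on bacterial wall synthesis and is well tolerated by tobacco. Nothing given suggests that overgrowth would consume the spare discs.

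Next, untransformed or chimeric shoots might survive selection. Kanamycin at 100 mg/L normally bleaches sensitive tobacco and blocks regeneration. The uninoculated discs on kanamycin will show whether selection works, while those without it will show whether the tissue and medium support shoots. An occasional escape would fail the fluorescence and integration checks, and a chimera lacking transformed reproductive tissue would fail the inheritance test. That last test also rules out lingering bacteria as the explanation for a positive DNA result.

Could the five lines turn out to be copies of one event? Shoots from the same callus can be, but shoots on separate discs arise from separately transformed cells, so keeping one plant per disc secures independence. Insertion position and copy number will make brightness vary, but the expected surplus allows a choice of lines, and green GFP emission is readily separated from red chlorophyll fluorescence.

Yes, I would go ahead as planned. The conditions suit this plant, the controls cover the plausible failures, and I am confident that 120 discs should provide five independent lines for the class.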